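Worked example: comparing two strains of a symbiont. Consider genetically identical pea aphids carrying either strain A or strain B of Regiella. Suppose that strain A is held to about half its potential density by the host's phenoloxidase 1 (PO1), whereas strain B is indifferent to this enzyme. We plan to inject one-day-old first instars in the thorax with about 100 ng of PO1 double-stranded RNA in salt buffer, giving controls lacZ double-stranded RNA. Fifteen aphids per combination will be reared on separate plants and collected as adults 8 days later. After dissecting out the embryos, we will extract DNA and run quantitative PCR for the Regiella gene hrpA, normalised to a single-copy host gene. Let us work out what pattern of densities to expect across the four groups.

Let's imagine that we finish with healthy controls and clean qPCR curves, yet see no effect in either strain and wrongly decide that PO1 doesn't matter. Working backwards, the step our lacZ controls can't see is whether PO1 stayed suppressed for long enough. RNA interference in aphids is partial and temporary, and our insects grow enormously over eight days.

How much fading would erase the result? We are counting bacteria, whose numbers reflect growth across the whole of development. Silencing would have to end very early, or restored PO1 would have to clear the surplus quickly. Yet 100 ng is a large dose for a first instar, and several days of suppression would cover much of nymphal development. Even if the transcript rebounds near adulthood, the enzyme must be replenished and then act on the bacteria. Fading is therefore more likely to shrink the effect than abolish it. Measuring PO1 transcript in extra aphids around days three and eight would help us interpret a weak response.

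Could our denominator mislead us instead? Embryos carry both host genomes and symbionts, so a change in fecundity could shift the ratio, but we have dissected them out. A general change in host DNA content would also show up in strain B.

So let's set strain A with lacZ at 1. We expect strain A with PO1 dsRNA to rise towards 2, probably falling somewhat short because knockdown is incomplete. Strain B should have the same density under both treatments. We can't place B's baseline relative to A's, because their potential densities may differ. If those are equal, our four groups are roughly 1, up to 2, 2 and 2. The signature is a strain-by-treatment interaction, with only A increasing.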